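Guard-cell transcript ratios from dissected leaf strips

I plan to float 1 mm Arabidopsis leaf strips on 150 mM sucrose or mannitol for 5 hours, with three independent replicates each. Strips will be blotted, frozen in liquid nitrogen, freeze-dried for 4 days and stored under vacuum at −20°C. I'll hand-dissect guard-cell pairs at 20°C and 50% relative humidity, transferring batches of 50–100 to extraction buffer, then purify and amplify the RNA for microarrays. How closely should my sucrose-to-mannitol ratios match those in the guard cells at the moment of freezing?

The ratios could drift if RNA changed after freezing, and the most exposed step is dissection, when tissue may sit in room air for hours. Ribonucleases survive freeze-drying, but they need water and molecular mobility to work. At 50% relative humidity, dried leaf takes up roughly a tenth of its weight in water, compared with about nine times its dry weight in life. That is too little for transcription or regulated turnover, and hydrolysis should be very slow over a working session. To distort a ratio, decay would also have to differ substantially between treatments, since a shared fractional loss cancels. Serious degradation is therefore unlikely unless the tissue actually gets wet, which is avoided by warming the container to room temperature before releasing the vacuum.

A second concern is adhering mesophyll or pavement-cell material. A few percent of foreign RNA would barely affect a transcript well expressed in guard cells, although it could dominate one that is scarce there and abundant in mesophyll. This limits the interpretation of particular genes, such as some photosynthetic ones, without undermining the overall comparison.

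Amplification from small inputs also favours some sequences and their 3′ ends. With similar inputs and equal amplification, that bias largely cancels for each gene. What remains is mainly noise for rare transcripts and some compression of large changes by the arrays.

The measured ratios should therefore closely reflect those at freezing. Strips this thin freeze within seconds, and they remain frozen or dry until the extraction buffer inactivates their enzymes. As a rough estimate, moderately and highly expressed transcripts should agree within 1.2- to 1.5-fold, with poorer agreement near background and some understatement of the largest changes. Amplification and hybridisation should set that limit, and the dissection can proceed as planned.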